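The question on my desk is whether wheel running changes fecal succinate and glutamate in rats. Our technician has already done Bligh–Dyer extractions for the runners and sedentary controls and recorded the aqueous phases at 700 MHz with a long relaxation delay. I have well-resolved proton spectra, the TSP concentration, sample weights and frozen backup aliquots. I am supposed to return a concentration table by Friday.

Before calculating anything, I need to see what lies under these peaks. Extraction can leave a broad hump that a long delay won't cure. If it supplies a fifth of an integral, my answer is 25% too high, and unequal humps could manufacture an exercise effect.

I'll superimpose both groups on one scale and inspect the valleys between 1 and 5 ppm. If they are flat and consistent, I can simply integrate.

Otherwise, ultrafiltering everything is best, but Friday probably allows only matched aliquots from each group. Those go through 3 kDa filters, washed ten times, for 30 minutes at 14,000 × g and 4 °C.

For each phased original y, I'll compute z(i) = y(i) − min[y(i−n), …, y(i+n)], where n = W/(Hz per point), and remove the mean of z's blank first sixteenth. I'll explore W around 175 Hz and fix it wherever the baselines best resemble the filtrates. Then I'll integrate, avoiding the enlarged water region.

A believable difference must hold at adjacent widths and in the filtrates. Flatter baselines don't establish accuracy, so both metabolites also need standard addition.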